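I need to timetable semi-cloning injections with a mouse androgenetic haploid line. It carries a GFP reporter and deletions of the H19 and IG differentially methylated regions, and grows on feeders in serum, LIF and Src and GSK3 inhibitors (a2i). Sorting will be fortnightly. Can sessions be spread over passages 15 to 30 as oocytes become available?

Months in a start-up medium give inherited marks time to fade. Androgenetic lines left in serum plus a2i gradually lose methylation at those two regions, probably through the serum, and later injections yield fewer pups. That is why such lines normally keep a2i/LIF but move to serum-free N2B27 after a passage or two.

For that decline to occur, though, the regions must be there to lose their methylation. Ours are deleted, and the deletions stand in for the paternal marks whatever the medium. I'll keep the present culture conditions, book sessions as oocytes arrive, and sort for haploid donors as usual.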